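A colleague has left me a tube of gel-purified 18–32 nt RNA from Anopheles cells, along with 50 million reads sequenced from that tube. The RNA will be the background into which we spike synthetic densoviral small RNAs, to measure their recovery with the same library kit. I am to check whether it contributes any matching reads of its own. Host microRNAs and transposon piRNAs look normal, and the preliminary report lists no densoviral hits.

The natural first move is to align the reads, count the viral matches and accept the tube if there are none. Is there any reason to distrust that here? An empty result misleads when it is used to declare cells uninfected, because mosquito cells can carry densovirus while making essentially no small RNAs from it. That claim would need PCR or RT-PCR on the stock.

But I am being asked about the reads themselves, from this very tube and with the kit we'll use again. Sequencing measures exactly that. Even if the source cells were infected, a virus that contributed no small RNAs would add nothing to our spike counts.

I'll go ahead in the ordinary way. I'll trim adapters, retain 18–32 nt reads and align them to both strands of the viral reference and to the spike sequences, using the settings planned for the recovery experiment. If the count is still zero, I'll approve the tube, note "no matching small RNAs detected in 50 million reads," and include the usual unspiked sample in the run.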